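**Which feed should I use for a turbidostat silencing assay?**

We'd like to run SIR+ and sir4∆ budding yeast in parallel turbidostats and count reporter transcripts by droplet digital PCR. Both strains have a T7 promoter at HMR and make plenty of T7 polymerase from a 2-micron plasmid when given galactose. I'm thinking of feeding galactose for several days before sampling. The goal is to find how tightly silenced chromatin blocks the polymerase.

**Best answer:** Start with 2% raffinose and plasmid selection. Then bring the vessels to 2% galactose, switch feeds, and sample at two hours, confirming strong sir4∆ transcription. Divide the sir4∆ reporter/ACT1 ratio by the SIR+ ratio.

For unknown reasons, this block is about 200-fold at two hours but about 2.5-fold in cultures kept in galactose. More precise counting cannot fix that. Turbidostats may behave differently from ordinary cultures, so compare both regimes at the same density. Unless they agree, use the timed switch and state the sampling time.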